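Why would a gene that needs doxycycline to switch on be running before the drug is added? In the human cell line HGrC1, an activator left over from immortalization already drives its promoter. The vector map cannot tell you this. A familiar stock has a history, and may not behave as its description promises.

Now take a problem from microbiology.

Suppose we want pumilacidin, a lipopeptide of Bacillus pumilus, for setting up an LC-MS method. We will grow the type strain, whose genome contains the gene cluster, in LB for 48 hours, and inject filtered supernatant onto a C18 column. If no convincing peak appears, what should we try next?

Before touching the gradient, notice that we have trusted a stock to do something we never measured. Our gene cluster is the vector map, and our type strain is the cell line. Here, though, the surprise is a missing activity, and its cause is unknown. This strain yields no detectable pumilacidin by MALDI-TOF, so we could spend weeks adjusting a sound method. LC-MS might find traces, but we cannot count on them.

Bacillus reference strains can carry a cluster without showing its lipopeptide, so next we grow a chemically confirmed producer alongside. We extract both strains' cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid, because pumilacidins mostly stay on cells, while supernatants commonly show the widespread iron scavenger bacillibactin. Then we develop the method on the producer, and credit each strain only with compounds that its own fragmentation spectra support.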